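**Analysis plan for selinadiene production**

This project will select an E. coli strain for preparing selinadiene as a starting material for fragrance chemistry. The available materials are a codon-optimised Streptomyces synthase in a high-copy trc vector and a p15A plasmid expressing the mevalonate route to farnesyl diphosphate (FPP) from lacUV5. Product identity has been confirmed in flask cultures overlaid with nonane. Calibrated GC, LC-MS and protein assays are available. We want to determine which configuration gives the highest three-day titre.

**Primary comparison.** Our lead candidate will carry the synthase alone under T7 on a ColE1-type plasmid, with a matching trc version as the control. Both will use DH1(DE3) and the existing upstream plasmid. Optimising only the current construct could lock in a synthase shortage, which restricts conversion and lets FPP inhibit mevalonate kinase. Medium refinement will therefore wait until the promoter is chosen.

**Measurements.** Independent cultures will be induced at several IPTG levels and sampled at 24, 48 and 72 hours. After allowing for nonane evaporation, we will calculate:

Titre = overlay concentration × overlay volume ÷ aqueous culture volume

The main outcome will be the T7-to-trc titre ratio at 72 hours, with its confidence interval.

**Interpretation.** Higher titre accompanied by more soluble synthase and less FPP will support synthase limitation. Persistently high FPP will prompt checks of folding and catalysis. Low FPP without improvement will direct us to precursor supply or expression burden.

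**Decision.** We will adopt T7 if it outperforms the control. Its benefit is established for few enzymes and may be small for ours.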